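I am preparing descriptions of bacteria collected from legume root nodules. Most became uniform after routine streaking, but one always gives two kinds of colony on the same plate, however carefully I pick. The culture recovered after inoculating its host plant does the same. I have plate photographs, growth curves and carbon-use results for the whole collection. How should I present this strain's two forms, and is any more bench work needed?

First find out whether you have one organism. Different bacteria can travel together through both streaking and plant passage, probably in clumps, so the return of two forms does not show that they belong to one strain.

1. Break up a single colony by vortexing it for five minutes at top speed in buffer containing sodium deoxycholate. This is the essential change from ordinary streaking. There is no settled dose, so compare several weak solutions with plain buffer and use one that spares both types.
2. Plate dilutions and wait a week or longer, so that slow growers are not missed.
3. Subculture several colonies of each kind. Look for a single morphology and matching BOX-PCR patterns among replicate cultures of each line.
4. Identify the lines by 16S rRNA and housekeeping genes. Compare their fingerprints even if the species names agree.
5. Inoculate the host with each alone, include uninoculated controls, and keep any line that fails to nodulate.

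If the lines breed true and differ genetically, present them as co-isolated strains and redo your measurements. Consider dimorphism if they match genetically, particularly if dispersed cells still yield both forms.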